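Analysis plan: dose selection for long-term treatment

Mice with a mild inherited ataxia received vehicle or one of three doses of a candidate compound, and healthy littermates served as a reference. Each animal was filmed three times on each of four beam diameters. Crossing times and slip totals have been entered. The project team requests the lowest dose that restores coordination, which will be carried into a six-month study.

The entered data do not say whether the animals crossed on their feet. Mildly ataxic mice can sometimes crawl at a normal pace, so ranking doses by time could advance one that restores nothing.

A scorer unaware of treatment will first classify all trials. Walking requires steps on top with the abdomen clear. Abdominal dragging or clasping the sides counts as crawling, and falls, jumps and rescues count as failures. Walking success will be each mouse's walks divided by all its attempts.

We will analyze every diameter, because vehicle and healthy groups may differ only at intermediate sizes or only at the smallest. Numbers of mice walking most trials will be compared by Fisher's exact test, with 0.05 divided by four diameters and, for comparisons of dose with vehicle, by three doses as well. Times and slips will be reported by style.

Evidence that crawling conceals deficits is limited and inconsistent across laboratories, so we will compare crawled and walked times within each beam.

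We will nominate the lowest dose that brings walking close to healthy levels where vehicle mice are impaired, provided that times and slips agree and that weight, strength and ladder gait support a coordination benefit.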